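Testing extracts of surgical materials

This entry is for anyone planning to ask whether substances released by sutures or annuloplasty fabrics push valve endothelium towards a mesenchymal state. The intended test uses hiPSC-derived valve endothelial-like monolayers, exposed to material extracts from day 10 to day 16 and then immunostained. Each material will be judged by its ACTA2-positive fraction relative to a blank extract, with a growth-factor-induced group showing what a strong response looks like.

The blank must remain endothelial until scoring. Monolayers specified with VEGF, BMP4 and TGFβ1 can stain well on day 10 yet become mesenchymal by day 16 unprompted, which would mask an active extract. Results differ between labs, so retain an established recipe if its markers hold in step 6. Otherwise, use the following.

1. On day 0, plate hiPSCs on Matrigel at 50,000/cm² in E6 containing 25 ng/mL Wnt3a, 100 ng/mL BMP4 and 10 µM Y27632. Choose iLB C16bm-s16 if available, because stability in other lines is unsettled.

2. On days 1–4, give fresh E6 with 20 ng/mL FGF2 and 50 ng/mL BMP4 daily. The high endothelial yield applies to progenitors prepared this way.

3. On day 4, detach with 0.05% trypsin-EDTA for 3–5 minutes. Replate on Matrigel at 100,000/cm² in E6 with 100 ng/mL VEGF-165, adding 10 µM Y27632 to aid survival.

4. On days 5–10, feed on alternate days with E6 and 100 ng/mL VEGF alone. This gives largely stable, inducible cells. Stain spare wells for PECAM1, NFATC1 and ACTA2 on day 10 as a reference, expecting nearly 90% to carry PECAM1.

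5. On days 10–16, keep untreated, blank and extract wells in the same VEGF medium, since the controls' stability belongs to the whole recipe. Give positive controls E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 to show that the batch responds.

6. On day 16, repeat the three stains and compare untreated and blank wells with the day-10 reference and the positive controls. This step matters most, because it exposes drift from any cause. Expect about 15% of untreated cells to be ACTA2-positive. When replacing a drifting recipe, run both side by side and switch once yield and stability are adequate.

7. Score the extracts against the blank in batches whose day-16 blanks largely retain PECAM1 and NFATC1 and differ clearly from the positive controls.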